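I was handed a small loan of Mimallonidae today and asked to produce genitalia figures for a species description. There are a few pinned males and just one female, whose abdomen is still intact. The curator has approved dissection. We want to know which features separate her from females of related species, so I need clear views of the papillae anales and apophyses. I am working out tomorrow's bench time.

I must photograph her macerated terminalia while they are still retracted, before any brushing or flushing. Pouches beside the papillae anales may hold loose setae, apparently from a male, and extending her first could expel most of them, leaving full pouches looking nearly empty. Once I have dorsal and ventral images, I will extend her slowly, save whatever emerges from each side separately, and repeat both views. Then I will compare any recovered setae with the males' easily shed ones. Evidence for this loss is thin, so my paired images will be the check.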